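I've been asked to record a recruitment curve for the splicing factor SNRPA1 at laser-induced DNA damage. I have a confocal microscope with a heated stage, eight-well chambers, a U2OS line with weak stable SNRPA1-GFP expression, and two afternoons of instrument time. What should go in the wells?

I would be adding a new demand to a small stock that is already in use. Demands on a fixed stock are met at one another's expense. Enzymes anchored together on yeast fat droplets can yield less than the best one alone, probably because they compete for room.

Here the track must compete with splicing for SNRPA1. Untreated wells alone would give me a nearly flat curve, and I might waste both afternoons adjusting the laser.

The stripe is probably limited by unoccupied protein, so I'll provide more. Separate wells will get vehicle, 50 μM DRB to inhibit transcription, or 100 nM spliceostatin A to inhibit splicing, each for an hour. Others will express the fusion transiently at two to four times the stable level. I'll image immediately after damage and label each curve by condition.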